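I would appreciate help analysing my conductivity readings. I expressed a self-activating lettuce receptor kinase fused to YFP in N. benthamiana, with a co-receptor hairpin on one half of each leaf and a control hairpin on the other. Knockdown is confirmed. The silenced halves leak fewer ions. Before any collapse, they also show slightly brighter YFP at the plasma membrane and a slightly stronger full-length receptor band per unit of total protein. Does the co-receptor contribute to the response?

Compare conductivity within each leaf, subtracting the control value from the silenced value, and report the mean difference with a confidence interval across independent plants. A consistent decrease supports a contribution from the co-receptor, provided the hairpin is specific.

Extra work with interfering co-receptor variants and phosphorylation per receptor is needed when knockdown depletes the receptor, because having fewer molecules can mimic defective signalling. Your silenced halves contain slightly more intact receptor, and it reaches the membrane. Receptor shortage therefore cannot explain their weaker response, and you can interpret the knockdown in the ordinary way.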